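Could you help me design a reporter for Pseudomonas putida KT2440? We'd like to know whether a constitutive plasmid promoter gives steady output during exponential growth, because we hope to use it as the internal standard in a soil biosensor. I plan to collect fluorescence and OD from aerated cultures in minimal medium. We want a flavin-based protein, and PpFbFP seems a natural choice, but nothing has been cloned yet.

Start with iLOV. PpFbFP and EcFbFP give falling fluorescence/OD that mimics promoter shutdown when strongly expressed from plasmids in E. coli in minimal medium, whereas iLOV does not. That decline isn't established in your host, but iLOV remains the better first choice.

Build a GFP counterpart with the same promoter, vector and strain. Grow replicates of both alongside nonexpressing cells on one well-aerated plate in your medium. Subtract the nonexpressing fluorescence/OD in each channel and compare exponential-phase trends. If they agree, judge your promoter by iLOV. Otherwise, judge it by mRNA.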